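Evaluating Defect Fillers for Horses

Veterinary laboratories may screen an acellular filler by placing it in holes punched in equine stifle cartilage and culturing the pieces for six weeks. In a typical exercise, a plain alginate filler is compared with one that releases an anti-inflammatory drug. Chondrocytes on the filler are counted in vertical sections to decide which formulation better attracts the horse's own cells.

Ranking fillers by cell number is customary, but it can favor tissue breakdown. Eroding articular surfaces apparently shed chondrocytes, so a protective drug may reduce colonization. In every counted section, grade the whole surface blind, from 0 (smooth) to 3 (completely lost). Compare counts per explant both overall and at similar grades. More cells without more erosion supports attraction, whereas fewer cells beside smoother cartilage suggests protection. Grade matching is unvalidated and laboratories report conflicting findings, so plot count against grade for several horses to check that the pattern applies.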